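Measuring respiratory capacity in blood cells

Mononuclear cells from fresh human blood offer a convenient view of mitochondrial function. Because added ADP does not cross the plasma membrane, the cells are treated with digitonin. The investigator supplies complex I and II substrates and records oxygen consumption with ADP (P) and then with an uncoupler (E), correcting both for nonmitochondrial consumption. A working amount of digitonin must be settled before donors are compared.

Titrating to maximal respiration with succinate and ADP selects too much detergent, because the response of these cells is biphasic. Instead, run the entire assay on healthy cells at several lower doses, one per chamber, and select the dose giving high, approximately equal values of E and P. Insufficient digitonin restricts ADP entry, leaving P below E. An excess depresses E first and eventually both rates, so equality alone is not enough. This criterion should not be imposed on other cell types or on diseases in which phosphorylation may truly limit respiration.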